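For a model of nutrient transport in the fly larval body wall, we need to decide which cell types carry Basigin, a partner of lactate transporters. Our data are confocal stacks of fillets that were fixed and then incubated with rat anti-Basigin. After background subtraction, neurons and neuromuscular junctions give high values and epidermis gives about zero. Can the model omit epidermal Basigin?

Write each tissue's signal as S = A × d, where A is abundance and d is detectability. Bright neurons establish d > 0 only for neurons. Fixing first can push epidermal d toward zero, making S vanish whatever A is.

You must therefore restore d. Incubate live fillets with primary for 15 minutes in detergent-free saline, rinse, and then fix. Afterward use Tween-20 instead of Triton X-100, a reported requirement of this antibody that is insufficient alone. The evidence is qualitative, so confirm epidermal presence with a GFP trap before modeling it.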